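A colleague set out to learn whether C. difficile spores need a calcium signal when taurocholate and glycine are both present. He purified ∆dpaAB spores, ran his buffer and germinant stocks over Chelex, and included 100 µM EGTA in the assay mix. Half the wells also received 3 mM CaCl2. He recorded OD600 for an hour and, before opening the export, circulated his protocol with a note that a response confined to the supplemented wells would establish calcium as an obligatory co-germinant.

The mutant is well chosen, since wild-type spores supply calcium to their neighbors, but the comparison cannot support his conclusion. As little as 2–10 µM EGTA inhibits germination, suggesting a calcium requirement far below signaling levels. His negative wells remove both functions, and 3 mM CaCl2 restores both. Chelex might have the same effect, although that is untested.

The essential repair is to remake the negative wells from untreated reagents, using 0.2% taurocholate and 50 mM glycine, and label them "no added calcium." Germination there would show that the signal is optional. Because the response will be modest, he should include a nongerminating strain and confirm it by pro-SleC cleavage.

EGTA belongs in its own series, running from zero to 50 µM. He should take the smallest dose that largely stops germination, often around 5 µM, and test it with and without equimolar CaCl2, alongside calcium-only and untreated wells. At least partial recovery points to a trace requirement, unless calcium alone also stimulates. Even then, a cofactor role is an inference, since EGTA binds other metals and no target is known.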